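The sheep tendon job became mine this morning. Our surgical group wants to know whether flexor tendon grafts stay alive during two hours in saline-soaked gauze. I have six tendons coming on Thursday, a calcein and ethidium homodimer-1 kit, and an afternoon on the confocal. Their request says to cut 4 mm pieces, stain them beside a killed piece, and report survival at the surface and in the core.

A living cell only enters the count if Calcein AM reaches it. In the dense outer annulus of spinal discs, live cells can stay dark even in small pieces while dead ones turn red, so tissue that is about 90% alive appears almost entirely dead. Tendon is also tightly packed collagen. The evidence is narrow and comes from bovine discs, so I must test whether it applies.

A killed piece cannot tell me, since it should lack green anyway. I need freshly dissected tendon, both surface and core.

I will stain half of each control directly and first give the other half Collagenase P, 1 mg/mL in serum-free, high-glucose DMEM, for an hour at 37°C. Staining is 6.3 µM Calcein AM plus 0.8 µM ethidium homodimer-1 in serum-free DMEM, for one dark hour at 37°C. After two washes I will image immediately and score 100 × green/(green + red) across three or more undamaged fields.

If both fresh regions exceed about 85% undigested, I can skip the enzyme. If they pass only after digestion, all grafts get it, provided killed tissue stays near zero and keeps its red counts.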